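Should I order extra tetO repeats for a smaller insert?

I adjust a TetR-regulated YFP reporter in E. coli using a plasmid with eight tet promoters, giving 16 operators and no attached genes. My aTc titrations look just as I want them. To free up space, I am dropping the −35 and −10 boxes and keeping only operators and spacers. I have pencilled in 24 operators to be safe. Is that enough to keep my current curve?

Accepted answer: You probably need fewer than 16. Removing the promoter elements should make each site better at sequestering TetR, so even a one-for-one swap is likely to raise background YFP, reduce fold induction and move the response to lower aTc. Going to 24 would push all three further.

One possible reason is that geneless promoters still initiate transcription, which could disrupt binding. This has not been proved, and the evidence covers few conditions, so find the matching number experimentally.

Order 4, 8, 12 and 16 operators with nonidentical 10–30 bp spacers and a terminator after the array. Keep your vector, and make sure the spacers do not recreate sigma factor binding elements. Run these beside your current plasmid and the insert-free vector, with an uninduced sample and more dilute aTc than usual.

Fit YFP = αk + kIⁿ/(Kⁿ + Iⁿ), taking I as aTc, αk as background, k as amplitude, K as midpoint and n as steepness. Plot background, K and fold induction against operator number, and take the smallest array that reproduces your present values.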